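What does a leaky gut have in common with a fat mouse? I've been reading that phosphate flux across mouse jejunum is easily put down entirely to seepage between cells. Yet carriers move phosphate too, and at low millimolar concentrations they can rival seepage, so the calculated permeability comes out too high.

My other reading concerned body scans of germ-free mice. The contents of their swollen caecum, a pouch of the intestine, partly register as fat, and too erratically for a fixed correction. Both measurements include something that their names leave out.

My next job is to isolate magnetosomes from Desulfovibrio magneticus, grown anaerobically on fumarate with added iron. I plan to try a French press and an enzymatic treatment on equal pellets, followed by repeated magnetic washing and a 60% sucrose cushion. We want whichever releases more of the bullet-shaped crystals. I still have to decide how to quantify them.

My instinct is to assay iron, but that would be another sum given the name of one of its terms, and any other term would inflate it. Released crystals are my seepage or true fat. Whole cells drawn to the magnet would be my carrier flux or caecal contents. As with the mice, the extra could differ between groups, and here it would favour the treatment that breaks fewer cells. Unlike the gut physiologist, I can't reverse a gradient to isolate it, so I need to look for it and remove it.

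In the usual magnetosome preparations, intact cells can withstand both washing and the cushion, and magnetite is put at only 25–45% of their iron. Assuming equal recovery, 90% lysis would overstate free magnetosomes by about 25–45%. My organism may differ in both magnetism and iron stores, so this is only a suspicion.

I'll count stained cells before and after lysis and survey the products by electron microscopy. I'll also disrupt and rewash an aliquot beside one that is only rewashed. Carryover should show as extra iron lost along with the cells. I'll accept iron as yield only where lysis is nearly complete and the product is free of cells.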